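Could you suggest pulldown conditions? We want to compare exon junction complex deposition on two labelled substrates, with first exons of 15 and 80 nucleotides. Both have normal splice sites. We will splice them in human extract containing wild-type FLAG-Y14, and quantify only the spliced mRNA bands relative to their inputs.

Choosing a gentle buffer can mean needlessly keeping loose associations, when the real signal would survive something harsher. That matters for eIF4A3 on stalled substrates, which it recovers even without deposition. There, 1% Empigen BB removes the misleading signal while sparing the locked eIF4A3–MAGOH–Y14 complex.

The confusion requires RNA still held in splicing complexes by a recruited bait. You are scoring finished mRNA with Y14, and short-exon mRNA stays near background even under mild conditions.

Use the ordinary buffer: 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. Subtract your tag-only background, and expect clear recovery of only the longer mRNA.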